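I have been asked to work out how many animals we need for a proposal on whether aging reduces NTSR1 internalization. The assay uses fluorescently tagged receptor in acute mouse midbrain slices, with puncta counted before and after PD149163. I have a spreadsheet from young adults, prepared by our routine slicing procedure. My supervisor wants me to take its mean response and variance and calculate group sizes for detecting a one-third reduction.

These counts arise from whatever has sent receptors into vesicles, including events before we added drug. Slicing probably releases native peptide, so even healthy neurons can reach the microscope with extra puncta and depleted membranes. The spreadsheet may understate the response by an unknown amount, and my group sizes would inherit that error.

I need fresh pilot data with the receptors reversibly blocked until imaging. Carryover sounds worrying, but a high agonist dose still drives internalization.

1. I will cut 250 μm slices at 4 °C in carbogenated solution containing (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂.
2. I will recover them in that solution for 30 minutes at 33 °C, then hold them at room temperature. **The essential addition is 1 μM SR48692 throughout holding.** I'll include it during recovery too, although the best starting time is unknown.
3. Only at imaging will I switch to drug-free, carbogenated ACSF at 31–34 °C, containing (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
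4. After a baseline stack, I'll apply 10 μM PD149163 and image at 15, 30, 45 and 60 minutes, scoring vesicle-sized puncta against each slice's initial count, which won't be zero.
5. Between runs, I'll rinse parts that touched antagonist with 70% ethanol and then water, and replace parts that touched agonist.

Untreated and continuously blocked controls should hold steady or dip, with stimulated slices pulling away within 15–30 minutes. If well-labeled membranes respond sluggishly, I'll wash longer.

The support for this is modest, so I'll also stimulate slices without pretreatment to see what it buys. The protected slices will supply the mean and between-animal variance for my calculation. I won't promise potency, onset or low-dose measurements, since residual blocker could skew them.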